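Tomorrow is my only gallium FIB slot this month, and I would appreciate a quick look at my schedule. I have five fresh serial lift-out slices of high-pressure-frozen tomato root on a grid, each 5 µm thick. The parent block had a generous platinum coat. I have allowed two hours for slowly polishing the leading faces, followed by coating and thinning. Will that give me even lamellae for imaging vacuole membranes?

Add one step at the start: deposit organometallic platinum on top of the slices for roughly 20 seconds. The parent block's coat does not cover these new surfaces. However slowly you polish, their roughness can print into the faces, which is the likely source of gappy coatings and streaked lamellae.

With the tops protected, polish at 1 nA, give the faces roughly 60 seconds of platinum, and thin. Success has varied from lab to lab, so inspect your first polished face before continuing. If it has grooves, check the cap first.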